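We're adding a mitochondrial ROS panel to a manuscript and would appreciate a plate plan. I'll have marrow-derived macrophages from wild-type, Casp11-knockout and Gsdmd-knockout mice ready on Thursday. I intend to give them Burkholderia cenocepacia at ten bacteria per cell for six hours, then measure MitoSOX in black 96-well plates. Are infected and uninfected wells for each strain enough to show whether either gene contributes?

Double that layout so that every group is run with and without 5 mM glycine. Wild-type cells rupture more than either knockout in this infection, and matching fluorescence under those circumstances can't rule out a gene's contribution. Glycine lowers wild-type lysis to around that of the knockouts, and both knockouts then read below wild type.

On Thursday, add glycine an hour before the bacteria and maintain it for the whole experiment. At six hours, save supernatants for LDH, with fully lysed wells as your maximum. Use 100 × (sample − uninfected)/(fully lysed − uninfected) to confirm comparable release across the protected groups.

Load the cells with 2 µM MitoSOX in imaging solution for 30 minutes at 37°C in 5% CO₂, rinse with PBS, and read in imaging solution at 510/580 nm. Normalize to untreated cells and run two-way ANOVA with Holm's correction.

Put both conditions in the panel, with LDH beside them, and specify "in the presence of glycine" when you describe the difference between protected genotypes.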